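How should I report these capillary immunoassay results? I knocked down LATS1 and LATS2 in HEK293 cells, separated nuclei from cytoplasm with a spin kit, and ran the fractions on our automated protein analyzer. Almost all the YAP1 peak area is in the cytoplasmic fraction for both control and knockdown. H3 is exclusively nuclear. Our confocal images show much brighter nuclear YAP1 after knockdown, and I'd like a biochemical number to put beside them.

Hold off on reporting those areas. Kits like yours can track YAP1 shifts, but bright nuclei alongside a soluble signal suggest it leaked out during preparation. A capillary instrument inherits that loss just as a gel does, and H3 binds too tightly to warn you.

The important change is to crosslink before lysis. Cover PBS-rinsed cells with fresh 1 mM DSP in PBS for half an hour at room temperature, then quench for 15 minutes with about 30 mM Tris pH 8.0. Rinse and lyse in detergent buffer with 6 M guanidine. Avoid reducing agents here, because they cut DSP. Pellet at 15,000 × g for 10 minutes and wash five times in PBS. Finally, sonicate in LDS buffer with DTT and heat for 10 minutes at 70°C.

Compare equal cell equivalents, looking for YAP1 retained and actin removed. This measures retention in a chromatin pellet, so label it that way.

Experience varies between labs, and the support is mostly qualitative westerns. Run a minus-DSP sample, compare with your confocal trend, and check your instrument's buffer compatibility.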